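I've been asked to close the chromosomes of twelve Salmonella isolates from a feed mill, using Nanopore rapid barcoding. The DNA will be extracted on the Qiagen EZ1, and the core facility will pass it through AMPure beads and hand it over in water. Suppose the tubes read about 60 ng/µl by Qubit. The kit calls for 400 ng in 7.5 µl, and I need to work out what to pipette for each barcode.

These samples reach me in water, after a bead cleanup. That matters because raw EZ1 eluate inhibits rapid library preparation above 2 µl, going by bench experience rather than a documented comparison. Whether the culprit is azide in the buffer or salt or ethanol from the extraction, it leaves with the liquid discarded during cleanup. So I have no reason to restrict the volume, and the ordinary calculation applies. Dividing 400 ng by 60 ng/µl gives 6.7 µl. I'll add 0.8 µl of water to that and barcode as usual.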